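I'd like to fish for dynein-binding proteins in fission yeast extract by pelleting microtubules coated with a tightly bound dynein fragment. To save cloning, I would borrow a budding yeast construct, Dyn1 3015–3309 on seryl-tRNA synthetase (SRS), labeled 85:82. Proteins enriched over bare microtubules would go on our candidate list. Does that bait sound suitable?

It is the weak 89:82 form, because four extra residues shift its stalk helices out of the labeled register. It binds microtubules around ninefold less tightly, and recruits less budding yeast She1, than Dyn1 3097–3220 grafted onto SRS's own coiled coil. Whether your fission yeast proteins share She1's preference isn't established, so compare purified candidates on both by microscopy at equal microtubule-bound bait.

For partners needing the native stalk, choose 3019–3309 with the K3077C/A3250C disulfide under non-reducing conditions. For your general search, coat the microtubules with the graft.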